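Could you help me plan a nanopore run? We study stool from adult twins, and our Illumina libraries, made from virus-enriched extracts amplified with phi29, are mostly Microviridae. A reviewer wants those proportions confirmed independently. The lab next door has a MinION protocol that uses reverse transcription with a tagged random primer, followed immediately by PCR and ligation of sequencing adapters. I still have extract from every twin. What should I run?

Most people would rerun the extracts with the neighbors' protocol and call a match confirmation. However, that protocol is sequence-independent single-primer amplification (SISPA), which recovers single-stranded DNA viruses even without a second-strand reaction. Expect Microviridae to be about as dominant as before, possibly more so. Reverse transcriptase may preferentially copy DNA that is already single-stranded, with leftover primer tagging the other end during PCR. Both preparations could thus share a bias, which changing the sequencer cannot undo.

Spend your extract this way instead.

1. Design quantitative PCR assays for each twin's leading Microviridae and double-stranded phages, and measure unamplified extract against standards, allowing for strand number.
2. Divide each genome's read count by its length, then calculate the ratio of Microviridae to double-stranded targets.
3. Divide that ratio by the corresponding quantitative PCR ratio. Values well above one indicate overrepresentation.

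Experience with SISPA differs between labs, and the mechanism is unproven. If you use the MinION, check your own workflow with known single- and double-stranded spike-ins.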